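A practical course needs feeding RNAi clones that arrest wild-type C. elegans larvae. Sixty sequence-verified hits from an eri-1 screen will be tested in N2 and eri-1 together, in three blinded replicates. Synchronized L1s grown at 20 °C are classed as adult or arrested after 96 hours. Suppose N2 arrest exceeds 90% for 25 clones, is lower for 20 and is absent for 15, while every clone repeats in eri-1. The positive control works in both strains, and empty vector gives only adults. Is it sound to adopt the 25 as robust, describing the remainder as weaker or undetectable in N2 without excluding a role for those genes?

At 20 °C, normally developing L1s reach adulthood in well under 96 hours, so animals that are still larvae by then have a substantial defect. Some could be severely delayed instead of permanently arrested, but either gives students a clear phenotype at that scoring time. Offspring of unaffected adults could be mistaken for arrested animals by day four. However, empty vector was scored as giving only adults under blinding, which argues against that confusion here, and a plate with almost no adults is hard to misread.

Poor induction or a general feeding failure is an unlikely explanation for the weaker N2 results. The positive control works in both strains, and every clone reproduces its effect in eri-1 tested alongside. Sequence verification addresses clone identity, while three blinded replicates make a lucky plate or scorer expectation an implausible basis for arrest above 90%. Selecting the best performers can slightly flatter their measured penetrance, but a small drop would not spoil a practical. Off-target silencing would matter more for assigning gene function than for choosing bacteria that reliably arrest worms.

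The difference between strains is also biologically expected. Loss of eri-1 enhances RNAi, so a clone can push its target below a critical level in that background while leaving enough product for N2 to develop. Partial or absent arrest in N2 thus describes the response to this feeding treatment and cannot show that the gene is dispensable. The proposed wording respects that distinction, and measuring knockdown in the other 35 would not change which clones the course uses.

Adopt the 25 as robust under the tested conditions, and describe the 20 as weaker and the 15 as undetectable in N2, without excluding a role for those genes.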